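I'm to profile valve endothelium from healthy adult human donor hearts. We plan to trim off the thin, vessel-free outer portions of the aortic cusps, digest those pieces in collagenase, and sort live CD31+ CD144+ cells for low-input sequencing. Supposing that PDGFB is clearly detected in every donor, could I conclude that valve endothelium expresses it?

I'd be naming a subtype from markers that its relatives also carry. That goes wrong when those relatives enter the tube and their transcripts are credited to the cells I wanted. It happens in iPSC valve cultures, where vascular endothelium passes this very gate, and PDGFB is just the sort of gene it contributes. With those cultures I'd collect LEPR+ CLDN5− cells and exclude CLDN5+ ones, avoiding NPR3 because valve cells lack it.

But there has to be a source of vascular cells, and these pieces contain no vessels. Their only endothelium is the sheet covering the cusp, so the dissection has already established the subtype. The antibodies need only separate that sheet from the other cells beneath it.

So yes, I could assign the transcript to valve endothelium in these preparations. I'll sort on CD31 and CD144 as planned.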